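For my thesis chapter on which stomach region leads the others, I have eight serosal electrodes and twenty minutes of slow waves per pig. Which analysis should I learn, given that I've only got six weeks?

I'd learn phase-lag analysis, checked against activation times. Gastric slow waves are nearly periodic and propagate across the stomach, so timing tells you directly which region leads, and you can learn it comfortably in six weeks.

1. In week one, plot the raw traces and spectra, discard artefacts and find each pig's dominant frequency, usually around three to five cycles per minute. Check that it is distinct from the ventilation rate.
2. In week two, downsample to about 10 Hz with anti-aliasing, apply the same zero-phase bandpass to every channel (roughly 0.03 to 0.12 Hz), and extract phase with the Hilbert transform. Drop about a minute at each end.
3. In week three, calculate the circular mean phase difference and phase-locking value between neighbouring electrodes, using windows of three to five minutes. Where locking is strong, divide the difference in radians by 2π times the frequency in hertz to get the delay.
4. In week four, mark the steepest negative deflection of ten to twenty waves per pig in lightly filtered traces, and confirm that the order agrees.
5. Use the last fortnight for statistics and writing. Report regional delays and the proportion of windows in which each region leads, treating the pig as your unit of replication.

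The main trap is electrode spacing. Waves travel at several millimetres per second, so electrodes more than a few centimetres apart can differ by over half a cycle, making a follower appear to lead. Accumulate delays between neighbours and check that the implied speed is sensible. Normally, activity spreads from the greater curvature of the upper stomach towards the antrum.

If the rhythm is irregular or changes direction, use wave-by-wave activation times as your main analysis. Cross-correlation is a simple alternative when waveforms look alike. I'd skip Granger causality, which is hard to interpret when every channel shares one rhythm.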